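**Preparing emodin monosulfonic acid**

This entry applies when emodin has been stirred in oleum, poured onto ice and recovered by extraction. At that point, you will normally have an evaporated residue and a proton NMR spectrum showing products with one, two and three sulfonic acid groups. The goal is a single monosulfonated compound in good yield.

Such spectra arise because oleum oversulfonates emodin and the reverse reaction has not yet run its course.

1. Leave the residue unneutralized, because remaining acid may promote that reversal.
2. Stir it all in acetonitrile/hexane for about three hours at room temperature. Every di- and trisulfonated component converts to essentially one monosulfonic acid, so earlier separation sacrifices yield.
3. Repeat the NMR on all phases after one and three hours, because partitioning can mimic conversion.
4. Purify only after the polysulfonated signals disappear, since that marks the endpoint.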